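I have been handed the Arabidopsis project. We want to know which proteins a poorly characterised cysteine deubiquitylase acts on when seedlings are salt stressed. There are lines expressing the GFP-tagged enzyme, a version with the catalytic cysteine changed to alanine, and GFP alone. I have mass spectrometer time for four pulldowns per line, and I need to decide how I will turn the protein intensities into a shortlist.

The usual choice would be to shortlist whatever is enriched with the mutant over wild type, but that assumes the dead enzyme holds on to its substrates. An alanine mutant can lose them, probably because free ubiquitin lodges in its active site. My filter would then remove the proteins I am after.

So wild type gets its own discovery test. I will compare each enzyme line with GFP alone, starting at twofold enrichment and a 5% false discovery rate, and keep anything that passes either test. Only then will I calculate log2(mutant/wild type), after dividing each intensity by that of its bait. This ratio describes hits without eliminating any. Proteins that appear consistently with wild type and never with the mutant stay in.

The evidence for plugging is thin, so I will check our own pulldowns with a ubiquitin blot. Strong mutant-only bands at 8–17 kDa would move the wild-type-only binders to the top, while a high smear would fit trapping. Either way, candidates still need a deubiquitylation assay.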